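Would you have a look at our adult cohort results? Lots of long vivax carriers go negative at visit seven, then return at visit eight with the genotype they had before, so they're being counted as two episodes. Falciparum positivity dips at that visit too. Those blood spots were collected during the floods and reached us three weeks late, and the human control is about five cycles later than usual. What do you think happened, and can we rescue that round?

The DNA most likely degraded while the spots sat damp for three weeks. Five cycles means roughly 30-fold less amplifiable template, enough to lose low-density adult infections. With both species dipping and the same genotypes returning, most of those carriers were probably infected throughout. You may recover some positives, but the negatives will be hard to trust.

Poor extraction or inhibition would be more fixable, so test about a dozen affected samples alongside a few from good rounds:

- Run the extracts neat and diluted 1:5, with a known spike. A delayed spike that recovers on dilution means inhibition, so clean up the extracts and rerun.
- Re-extract fresh punches using overnight proteinase K digestion and a column, since heat and age can fix blood onto paper. If the human Ct recovers, redo the round that way.
- If neither helps, it's degradation, which you can't reverse. More punches and a short, multicopy target, such as a mitochondrial one, run in triplicate will recover some positives, though longer genotyping products may still fail.

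The analysis can be rescued either way. Unless the human signal recovers, I'd treat visit seven as missing for everyone whose spots were in that shipment, positives included, because keeping only the positives or filling in only the convenient gaps biases durations upwards. Let the model span visits six to eight, or, if you count episodes by rule, treat a matching genotype on both sides as one episode unless the person was treated in between. If your model already includes imperfect detection, you can instead keep the round and give it its own sensitivity.

A few returns could be true same-genotype relapses, and the frequency of that pattern around your good visits tells you how many gaps to expect ordinarily. Report durations with and without visit seven, and leave it out of prevalence trends. Check the human Cts for visits six and eight too, in case the floods caught some of those cards.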